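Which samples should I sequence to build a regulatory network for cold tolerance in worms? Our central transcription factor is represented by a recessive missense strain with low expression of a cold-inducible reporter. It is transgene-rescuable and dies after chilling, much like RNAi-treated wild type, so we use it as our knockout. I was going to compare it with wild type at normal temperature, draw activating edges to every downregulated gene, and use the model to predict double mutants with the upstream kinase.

Sequence true nulls and wild type, each chilled and unchilled, and treat the missense strain as a separate genotype. Use two independent nulls if you can.

Your stand-in knockout could encode a repressor that can no longer be switched into an activator. That can be recessive, rescuable and cold-sensitive too. Your activating edges would then point at genes the factor represses by default.

Before paying for libraries, feed the missense strain RNAi against the factor itself. Run empty vector and wild type alongside, and verify depletion. If the reporter comes back, the strain makes an actively harmful protein and cannot serve as a knockout, even if it still dies in the cold.

Assign positive, stimulus-dependent edges where nulls lose induction, remembering that these may be indirect. Unchanged resting expression doesn't rule out repression.

Also make one factor and kinase double null before trusting predictions. A pure activator model says the kinase mutant's low basal expression stays low, whereas a switch predicts recovery toward the factor null's level. This misclassification has too little evidence behind it to say how common it is, but the RNAi plates are a cheap check on your own strain.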